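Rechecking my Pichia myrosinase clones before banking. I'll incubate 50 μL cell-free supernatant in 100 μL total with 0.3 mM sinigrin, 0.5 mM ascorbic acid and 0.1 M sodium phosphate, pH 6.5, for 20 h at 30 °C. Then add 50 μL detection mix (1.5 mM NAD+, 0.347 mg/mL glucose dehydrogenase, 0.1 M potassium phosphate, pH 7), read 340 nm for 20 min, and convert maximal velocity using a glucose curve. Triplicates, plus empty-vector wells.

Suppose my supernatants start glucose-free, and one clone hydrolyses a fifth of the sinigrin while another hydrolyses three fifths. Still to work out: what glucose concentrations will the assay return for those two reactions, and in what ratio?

Each sinigrin hydrolysed releases one glucose, so a fifth and three fifths of 0.3 mM give 60 and 180 μM. Adding detection mix dilutes these to 40 and 120 μM and leaves NAD+ at 0.5 mM, about four times the larger amount. Both glucose concentrations are far below the dehydrogenase's Km, which is typically several millimolar or more, so velocity should be proportional to glucose.

Ascorbate is worth considering because it upsets many glucose assays, but those generally depend on peroxide, redox dyes or electrodes. You are reading NADH directly. Ascorbate does not reduce NAD+ at a meaningful rate here, and it absorbs near 265 nm with almost nothing at 340 nm. At most 0.33 mM remains in the read, and probably much less after 20 hours in air. Its oxidation products might add a little background, but they would have to generate a slope comparable to the enzymatic one to disturb your ranking. That is unlikely, and the empty-vector wells would show it.

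Timing could matter a little, since this much dehydrogenase may consume an appreciable share of the glucose before the first reading. With approximately first-order kinetics, however, an equal delay removes the same fraction from samples and standards, so it cancels if you add the mix and read them alike. Continued myrosinase activity adds very little, because 20 minutes is only a sixtieth of the incubation.

You should get about 60 μM and 180 μM glucose, a ratio of 1:3, provided the standards are expressed as concentrations in 100 μL and receive the same 50 μL of detection mix. If your curve uses final well concentrations, the same results will read 40 and 120 μM. That ratio describes glucose released, and may understate the difference in enzyme activity because the better clone has used up more of its substrate.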